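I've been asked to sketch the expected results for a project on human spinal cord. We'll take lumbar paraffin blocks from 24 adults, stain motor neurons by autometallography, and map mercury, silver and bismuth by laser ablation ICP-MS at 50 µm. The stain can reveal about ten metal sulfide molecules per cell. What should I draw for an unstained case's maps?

That impressive limit describes just one class of compound. Sensitivity to one version of a target promises nothing about versions lacking the recognised feature. I remember that removing a protein's sugars enzymatically can erase its antibody signal while the protein stays put, possibly because the binding site is chemically altered.

My stain is as particular as that antibody, while ablation resembles a total-protein measurement. Drawing only blanks would understate the metal and make real signal look like contamination.

In the locus ceruleus, on modest evidence, half or more of unstained cases map positive, most often for silver, probably owing to chemical form. For cord I can only suspect this, so I'll draw both outcomes with no rate attached. To find out, we'll run both methods on every donor, letting neither select for the other. Before calling any double positive's grains silver, we'll check that potassium cyanide pretreatment, under our cyanide rules, removes them from an adjacent section.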